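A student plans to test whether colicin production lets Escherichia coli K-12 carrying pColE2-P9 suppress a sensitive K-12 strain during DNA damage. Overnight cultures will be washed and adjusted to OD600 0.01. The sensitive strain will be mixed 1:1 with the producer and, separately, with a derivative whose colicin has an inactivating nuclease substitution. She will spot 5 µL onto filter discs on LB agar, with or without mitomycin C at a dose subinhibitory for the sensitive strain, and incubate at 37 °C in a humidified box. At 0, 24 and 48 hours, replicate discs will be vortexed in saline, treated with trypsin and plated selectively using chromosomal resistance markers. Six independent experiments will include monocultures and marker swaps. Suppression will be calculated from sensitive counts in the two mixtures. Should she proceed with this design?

Mitomycin C induces the SOS response, which drives both colicin E2 synthesis and the lysis that releases it. A dose that spares the sensitive strain could therefore kill many producers, freeing space and nutrients for their neighbours. That would confound a comparison with a plasmid-free strain. Here, however, the control differs by a nuclease substitution and should retain induction, immunity and lysis, so those effects are largely shared. The monocultures would reveal any substantial difference in growth or survival.

Killing during recovery is another possibility. Vortexing releases accumulated colicin and exposes sensitive cells that may have escaped it on the filter, which could exaggerate suppression. The trypsin step addresses this by digesting free and surface-exposed colicin before plating. Surviving producers are also unlikely to kill much on the counting plates, because selection prevents their growth. At the other end of the experiment, washing removes colicin carried over from the overnight cultures, and the time-zero counts would expose any immediate loss.

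Sensitive cells might also become protected. Transfer of the immunity gene is unlikely because ColE2 is not self-transmissible, and chromosomal markers keep the lineages identifiable. Resistant mutants, such as those lacking the BtuB receptor, could grow by 48 hours. Such regrowth would reduce suppression rather than create it, and the 24-hour sample helps to distinguish a rebound from an absence of killing.

Finally, mitomycin C could make the target more vulnerable to a DNase as well as increasing colicin output. The design does not separate these mechanisms, but the question is only whether colicin production suppresses the target during DNA damage. Comparing active and inactive colicin at the same drug dose answers that, and using sensitive counts avoids the distortion that producer lysis would introduce into a strain ratio.

She should proceed as planned. The risk of mistaking producer lysis or killing after harvest for suppression on the filter appears low, and confidence that the comparison will be interpretable is high.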